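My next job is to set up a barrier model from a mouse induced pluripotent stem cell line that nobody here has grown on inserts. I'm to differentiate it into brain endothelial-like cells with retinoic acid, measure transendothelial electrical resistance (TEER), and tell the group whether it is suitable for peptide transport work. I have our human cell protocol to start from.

The usual move is to copy the human protocol and judge at 48 hours, but that could make me reject cells that are still tightening. Mouse ESC-D3 cells given retinoic acid take about a week to reach roughly 400 Ω·cm², and are under halfway there on day 3. That is established for one line and one protocol, so I need a curve for mine.

I'll borrow their conditions: 1 × 10⁶ cells/cm², 10 µM all-trans retinoic acid, daily feeding, and 80 µg/mL collagen IV with 20 µg/mL fibronectin. For them, that coating roughly doubles resistance relative to laminin-511.

I'll follow three or more inserts every day through day 11, subtracting a coated blank, and test fluorescein leakage on sister inserts on days 2 and 7. This will give me the timing without explaining it.

A tight, low-leak peak above 300 Ω·cm² by day 2 means we assay early. A plateau under 300 sends me back to retinoic acid, coating and seeding. If TEER rises past 300 and leakage drops, I'll schedule the peptides for the plateau.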